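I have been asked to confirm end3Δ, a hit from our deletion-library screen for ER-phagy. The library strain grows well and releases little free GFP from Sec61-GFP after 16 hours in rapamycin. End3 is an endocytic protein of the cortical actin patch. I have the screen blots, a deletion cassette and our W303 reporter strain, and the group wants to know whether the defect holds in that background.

Normally I would remake the knockout and repeat the overnight treatment, but that assumes the new strain will be as healthy as the library copy. An end3 null should be sick and temperature sensitive, so our copy has probably acquired a suppressor. Fresh end3Δ cells die extensively over 16 hours in rapamycin, and a bigger culture cannot make their cleavage interpretable.

I will therefore start building auxin-inducible degrons of End3 and its partner Pan1 now. Cells will get 250 µM auxin for 90 minutes, with depletion confirmed, followed by 200 ng/mL rapamycin. Because depletion may also kill overnight, I will score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours. Vehicle and auxin-treated untagged controls should rise about threefold, and a defect will blunt that rise. Degradation itself I can measure in the milder myo5Δ, with GFP-Atg8 cleavage to check bulk autophagy.

Suppression is only an inference, so I will compare parent, library and fresh strains at 25 and 37 °C and count dead cells after treatment.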